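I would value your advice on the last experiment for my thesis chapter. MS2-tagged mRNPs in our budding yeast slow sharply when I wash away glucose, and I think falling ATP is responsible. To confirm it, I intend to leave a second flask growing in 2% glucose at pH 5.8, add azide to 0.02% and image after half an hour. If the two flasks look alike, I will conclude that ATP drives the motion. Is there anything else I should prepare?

Prepare a third flask that receives azide after washing, because your conclusion could change with delivery. Spiking a growing culture gives slowing comparable to starvation, roughly two thirds. Washing first gives only about half that effect, even though ATP and cytosolic pH then resemble those of starved cells. The spike acidifies cells further, so its resemblance to starvation may be misleading.

For the new flask, wash log-phase cells five times in sugar-free medium, spinning for one to two minutes each time. Resuspend in 2% glucose with 0.02% azide and wait 30 minutes. Run it alongside your two flasks, plus untreated and washed-then-refed cells, all at pH 5.8.

Collect luciferase ATP, calibrated pHluorin and volume measurements for each. Express slowing as 1 − K(treated)/K(untreated), with K the ensemble mean square displacement slope over ten lags.

Acidification is only a likely explanation, so test it on your transcript by titrating sorbate to the measured pH. Also try 0.4–0.8 M NaCl, since starvation appears to slow particles through shrinkage and crowding. If these reproduce the slowing, you need not invoke ATP.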